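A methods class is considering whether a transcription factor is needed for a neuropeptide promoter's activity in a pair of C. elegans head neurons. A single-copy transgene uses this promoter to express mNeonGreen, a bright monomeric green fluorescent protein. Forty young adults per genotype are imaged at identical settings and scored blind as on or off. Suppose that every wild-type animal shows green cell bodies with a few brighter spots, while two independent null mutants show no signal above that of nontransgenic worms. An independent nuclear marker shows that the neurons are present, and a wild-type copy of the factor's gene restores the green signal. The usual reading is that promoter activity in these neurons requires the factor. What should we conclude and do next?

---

Green signal sits several steps away from promoter activity, so let's ask where else the mutants could lose it. First there has to be a cell. The neurons might have died or never formed, but the independent nuclear marker shows that they are there. Then the transgene has to be present and usable. A single-copy insertion avoids the mosaic loss of an extrachromosomal array, and accidental silencing or a background mutation would hardly track two independent null alleles and then reverse when the factor's gene is restored.

After transcription, the message is translated and the protein folds. Because this is a neuropeptide promoter, I might worry that the product gets packaged, sent down the axon and secreted, leaving a dark cell body despite normal transcription. That would be a serious possibility for a fusion to the peptide precursor. Here, though, only the promoter is described as driving mNeonGreen, so the protein has no signal peptide and should stay inside the cell.

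What about those brighter spots? They could be small accumulations of protein, and they might complicate an intensity measurement. But we are scoring whole cell bodies as on or off, and the mutants lose the diffuse signal as well as the spots. Redistribution cannot readily explain that, and autofluorescence is covered by the nontransgenic comparison. The factor could conceivably be needed to translate or stabilise the reporter, but erasing a bright, stable foreign protein that way is a strained explanation with no supporting observation.

Finally, the light reaches the camera at identical settings and is scored blind. With forty animals per genotype and an all-or-none result, neither scorer bias nor chance is credible.

I am confident in concluding that detectable activity of this promoter in these adult neurons requires the factor. That wording leaves open whether it binds the promoter directly or acts through another regulator, including one that sets the neurons' identity. The result needs no further control, so we should report it and move on to how the factor acts.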